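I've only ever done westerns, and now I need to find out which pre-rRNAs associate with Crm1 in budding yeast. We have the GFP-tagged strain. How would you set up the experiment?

I'd do an anti-GFP pulldown with RT-qPCR, using phosphate/NP-40 buffer because standard Tris/acetate/magnesium/Triton can lose Crm1's pre-rRNAs. Added Ran is unnecessary.

1. Grow 500 ml each of tagged and untagged cells to OD600 0.6, in triplicate. Chill five minutes with 0.1 mg/ml cycloheximide.
2. Bead-beat cold in RNase-free 20 mM HEPES pH 7.5, 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide. Clarify.
3. Mix 250 µl (15 A260 units) with 500 µl of 25 mM sodium phosphate pH 7.2, 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM vanadate, with protease and RNase inhibitors and NP-40 Alternative (0.2% final).
4. Save 2% input, bind to 25 µl beads for two hours at 4°C and wash four times in phosphate/NP-40 buffer.
5. Check a fifth by western. TRIzol-extract the rest and the input with glycogen, then DNase-treat.
6. Run random-primed RT-qPCR for 5′ETS, ITS1 and ITS2 with no-RT controls, comparing percent input between strains.

Precursors share spacers, so identify enriched species by northern, expecting 35S, 27S and 20S. If the known cargo 20S is missing, try crosslinking cells (1% formaldehyde, 10 minutes), reversing before extraction.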